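A student of mouse behaviour would assume that spotless bedding gives the fairest test of a pup's approach to its anaesthetised mother. Yet most 13-day-old pups may freeze on it, probably because nothing smells familiar. Mixing in some home bedding lets them show the attraction they have.

Similarly, well-fed Syrian hamsters can spend months in cold, short days without hibernating. Food shortage is a strong trigger, and without it a brief study may miss the ability altogether. Both tests leave out a signal on which the response depends.

**Exercise**

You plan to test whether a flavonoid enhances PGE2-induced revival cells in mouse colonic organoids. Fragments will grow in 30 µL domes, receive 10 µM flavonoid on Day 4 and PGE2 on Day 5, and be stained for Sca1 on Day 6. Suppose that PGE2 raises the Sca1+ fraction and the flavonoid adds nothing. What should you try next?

**Solution**

Like the pup and the hamster, the flavonoid may lack an accompanying signal. Here the candidate is the burst of YAP activity after passaging. Unlike bedding, this comes with the culture and fades, so timing is the thing to change. Otherwise you might discard a real enhancer.

In mouse small intestinal organoids, the burst lasts roughly 72 hours. Melatonin potentiates PGE2 from Day 1 but not from Day 3, probably by sustaining YAP, while PGE2 alone works either way. Your PGE2 response therefore cannot validate the negative.

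For colon, this is only a suspicion. Stain untreated organoids for nuclear YAP daily through Day 4. Before raising the dose, compare addition ahead of any decline with late addition, using equal exposures and age-matched controls.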